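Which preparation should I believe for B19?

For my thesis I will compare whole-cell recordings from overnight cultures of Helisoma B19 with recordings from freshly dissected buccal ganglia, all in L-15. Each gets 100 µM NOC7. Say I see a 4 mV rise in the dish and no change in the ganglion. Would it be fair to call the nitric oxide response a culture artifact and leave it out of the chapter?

No. B19 can respond in the ganglion too, but the nitric oxide synthase working in that tissue conceals the effect. Neither an artifact nor opposing synapses can be inferred from your flat trace. Shut the enzyme down with a 1 to 2 hour bath in 1 mM L-NAME plus 100 µM 7-nitroindazole, and add NOC7 at 100 µM again. You should go from virtually no depolarization to around 3 mV. Keep the culture result in your chapter, and present it next to ganglion recordings made with and without the inhibitors.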